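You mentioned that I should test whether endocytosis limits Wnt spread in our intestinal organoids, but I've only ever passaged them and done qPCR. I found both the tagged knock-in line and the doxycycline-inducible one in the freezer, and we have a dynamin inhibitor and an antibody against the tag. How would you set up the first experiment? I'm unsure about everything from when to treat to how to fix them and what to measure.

I'd start with a staining pilot on the knock-in, since overexpression can change how Wnt spreads. Include untagged organoids for background and the inducible line (about 1 µg/ml doxycycline overnight) as a positive control, assuming it carries the same tag.

- Passage twice after thawing, seed in thin Matrigel drops on chambered coverglass, and grow for two to three days.
- Fix in 4% paraformaldehyde for 30 minutes at room temperature. Wash gently, because the Matrigel loosens.
- Block for an hour in 5% serum with 0.2% Triton. Add primary overnight at 4°C, starting at 1:200, then secondary, phalloidin and DAPI for two hours.

Once you see specific signal, compare inhibitor with matched DMSO for two and four hours. For dynasore, start at 80 µM without serum or albumin, which bind it. Confirm the block with fluorescent transferrin in a spare well.

Take confocal stacks of about 15 crypts per condition in three independent experiments, covering apical and basal surfaces. For Wnt3, measure intensity against distance from the nearest Paneth cell, marked with lysozyme.

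A broader profile after normalising to the source supports your idea, though it needs confirming with dominant negative dynamin because these drugs have off-target effects. If the knock-in is too faint, use the inducible line, provided you can distinguish producers from their neighbours.

Any buildup could include Wnt made before the block, so it may not show where new protein goes. Expression history matters for fly Hedgehog, but may not for Wnt. To check, follow up by adding doxycycline and inhibitor together for four to six hours, alongside overnight induction plus inhibitor, with DMSO and uninduced controls.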